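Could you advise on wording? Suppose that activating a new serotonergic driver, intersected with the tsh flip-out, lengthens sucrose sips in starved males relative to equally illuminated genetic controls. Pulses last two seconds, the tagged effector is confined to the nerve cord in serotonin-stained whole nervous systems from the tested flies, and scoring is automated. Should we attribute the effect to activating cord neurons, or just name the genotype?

Many would ask about visual responses to the light, but your controls see it too.

Naming cells from a marker rule goes wrong when unrecognised extras are credited to the target. An antibody validated on denaturing Sigma-1 receptor blots, for example, can show an unexplained band on native ones that gets counted as receptor. With Trh-Gal4, this flip-out leaves lateral subesophageal neurons, apparently sugar-responsive by position, and posterior lateral protocerebral neurons, so both must share the attribution with the cord.

That requires effector in the brain. Your imaging covers the brains of the very flies tested and finds none, which is the condition for crediting the cord. Write that activating these cord neurons lengthens sips in starved males.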